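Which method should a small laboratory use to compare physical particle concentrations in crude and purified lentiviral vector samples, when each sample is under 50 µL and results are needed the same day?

I would use a p24 ELISA, assuming the vector is HIV-1 based. It tolerates crude medium, needs only a few microlitres and a plate reader, and takes about two to five hours. Choose a kit that measures virus-associated p24, because free p24 inflates crude readings and makes purification recovery look worse than it is.

Take 5 to 10 µL of each sample and run three tenfold dilutions in duplicate. For a kit reading in pg/mL, start around 1:1,000 for harvests and 1:100,000 for concentrates. Less sensitive kits, including some virus-associated ones, need much less dilution. Use the same diluent and standing time for all samples, since VSV-G vector can clump when serum is scarce, which may shift p24 readings. Include a medium blank and an aliquot of one reference lot on every plate. One nanogram of p24 corresponds to roughly 10 million particles, although this is an estimate and says nothing about infectivity.

If you already have a qPCR machine, the SG-PERT reverse transcriptase assay is a good alternative. It takes about two hours, is cheap per sample and is unaffected by free p24. Choose RT-qPCR instead if you specifically want genome-containing particles, with DNase treatment and a no-RT control to check for plasmid carryover.

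Nanoparticle tracking is useful for sizing and counting purified material, but it also counts extracellular vesicles, which can outnumber virions in crude samples. DLS has the same problem and will not give a reliable concentration here.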